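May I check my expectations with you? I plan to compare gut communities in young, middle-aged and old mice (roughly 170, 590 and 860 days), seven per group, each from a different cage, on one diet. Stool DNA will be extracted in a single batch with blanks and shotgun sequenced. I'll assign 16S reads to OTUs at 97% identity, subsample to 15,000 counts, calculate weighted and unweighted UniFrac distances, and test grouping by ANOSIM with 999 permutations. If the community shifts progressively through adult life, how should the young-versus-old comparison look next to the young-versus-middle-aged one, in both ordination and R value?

I'd start with what R measures. ANOSIM ranks all the pairwise distances and asks whether those between groups rank higher than those within groups. It is near 0 when groups are intermingled and reaches 1 when every between-group distance exceeds every within-group one. Your young mice are about 420 days from the middle-aged group and 690 from the old, so a shift that keeps accumulating should put the old animals further away. Separate cages and one extraction batch mean that neither shared housing nor batch should create the pattern.

Could the separation just come from choosing UniFrac? The distance is calculated without the age labels, and you already have two versions that ask quite different questions. Unweighted UniFrac responds to lineages appearing or disappearing, while weighted UniFrac responds to changes in abundance, mostly among common lineages. One may show the shift more strongly, which would tell you what kind of change it is, but there is no reason for the choice to manufacture an ordering by age.

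To compare the two contrasts, I'd run pairwise ANOSIMs within each metric, since the global test gives just one R. Seven per group is enough to detect clear separation with 999 permutations. I'd compare the R values themselves, because both p values could sit near the floor of 0.001. R has a ceiling too, so if both pairs separate completely, the mean between-group distances will show which gap is wider.

Assuming broadly similar spread within groups, expect young and old to lie furthest apart on the principal coordinates plot, with middle-aged mice between them and probably overlapping their neighbours. Young versus old should give the larger R, and young versus middle-aged a smaller but positive one.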